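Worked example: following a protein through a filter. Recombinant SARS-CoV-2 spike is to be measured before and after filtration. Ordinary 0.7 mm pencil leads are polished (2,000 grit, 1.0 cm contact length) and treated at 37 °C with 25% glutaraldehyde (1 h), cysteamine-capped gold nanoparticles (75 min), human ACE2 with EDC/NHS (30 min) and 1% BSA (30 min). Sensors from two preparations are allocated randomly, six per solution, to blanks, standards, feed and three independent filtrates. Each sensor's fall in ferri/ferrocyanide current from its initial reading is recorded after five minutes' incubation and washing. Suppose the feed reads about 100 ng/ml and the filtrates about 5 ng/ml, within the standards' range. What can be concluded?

Spike leaving the feed can pass through the filter, be retained by size, adsorb to the membrane or tubes, or unfold. At 100 ng/ml, little protein is present, so without a carrier, adsorption alone could explain the entire loss. At the electrode, only spike that binds ACE2 and survives washing contributes specifically to the fall in current. Protein that passes through but loses its binding activity goes uncounted, although gentle filtration is unlikely to inactivate most of it.

Differences in leads, polishing and coating could alter the final signal. However, each sensor is referenced to its own initial reading, and both preparations are randomised across standards and samples. Such variation adds scatter but is very unlikely to create a twentyfold difference in three independent filtrates.

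Provided the standards share the samples' buffer, the filtrates contain about 5% of the feed's concentration of ACE2-binding spike, a reduction of roughly 95%, or 1.3 logs. This describes the whole filtration step and does not establish sieving or predict removal of intact virus. Locating the missing protein would require a transfer without the membrane and a comparison with a protein-blocked filter.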